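To learn whether the yeast origin recognition complex needs to hydrolyse ATP, biochemists use a mutation meant to stop hydrolysis while preserving DNA binding. Under stringent conditions, however, the mutant also loses ATP-stimulated binding. Failures caused by a weak grip on DNA are then charged to hydrolysis.

Geneticists meet a similar difficulty when they delete the adhesin gene FLO11 to learn how smooth colony shape affects yeast gene expression. Many genes respond, possibly through feedback signalling, although another equally smooth mutant changes few. Both tools alter more than the property under study, and so inflate its importance.

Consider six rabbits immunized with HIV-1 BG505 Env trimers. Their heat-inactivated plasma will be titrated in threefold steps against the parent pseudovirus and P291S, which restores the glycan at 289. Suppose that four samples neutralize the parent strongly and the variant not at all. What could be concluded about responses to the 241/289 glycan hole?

Here again, a single change carries the entire inference, although it may disable several things that occupy the same structure. P291S corresponds to the yeast mutations, and closing the hole to their intended effects. Its unintended effect is to block antibodies to the adjacent C3/V4 epitope, through either the added glycan or the lost proline. Declaring four hole responders could therefore conceal C3/V4 responses, however complete the escape.

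Report the four as "P291S-sensitive, epitope unresolved". Then test separate 241, 289 and 465 knock-ins beside mutants lacking glycans 339, 363 or 392, or altered at 357–360 or 396. Flag titres below 50% of the parent's.

A 241 loss that spares C3/V4 mutants favours the hole, although fusion-peptide antibodies must be excluded. Losses at 357–360 or 396 indicate only the C3 region. Within that group, 339/392 dependence with 241 unaffected supports guinea pig-type C3/V4. T465N loss with both hole knock-ins largely tolerated supports C3/465, although T465N's ability to separate these sites is unproven.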